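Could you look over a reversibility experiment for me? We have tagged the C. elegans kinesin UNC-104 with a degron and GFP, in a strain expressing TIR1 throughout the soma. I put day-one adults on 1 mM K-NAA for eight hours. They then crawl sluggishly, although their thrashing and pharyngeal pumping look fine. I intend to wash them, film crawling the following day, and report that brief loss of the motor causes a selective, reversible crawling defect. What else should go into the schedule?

The most important addition is to keep following thrashing and pumping. Behaviour can trail protein loss by many hours, and protein can remain low for days after washing. Either function could deteriorate while crawling recovers, and your schedule would miss it.

1. Establish when each of the three behaviours declines on continuous K-NAA. Cover roughly 1 to 24 hours, staggering the starts so that all worms are tested at the same age. Use adults, since the order can differ in larvae, and do not assume that the most strenuous activity goes first.

2. Set your eight hours against those onsets. Anything with a later onset should look nearly normal at the wash, even if it needs UNC-104.

3. Quantify the return of GFP for every pulse length you consider. Longer pulses are likely to give poorer recovery, so take the shortest that produces your crawling defect.

4. Add up all the time that UNC-104 is low, on and off auxin. Where that total exceeds a behaviour's delay, be ready for a decline after washing.

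5. Score all three behaviours at removal and 24 and 48 hours later, each time with controls of equal age. Classify each as unaffected, recovering, persistently impaired or delayed in onset.

6. Compare untreated tagged worms with and without TIR1 to detect leaky degradation. A behaviour that is already reduced may be sensitive to prolonged partial depletion, however slowly it responds to acute loss.

If a late defect appears while GFP is still dim, avoid calling it permanent damage, because that function may just need more motor. Neuron-specific TIR1 can test where the requirement lies.

The evidence for these lags is narrow, and the idea that previously delivered cargo explains them is untested. Rely on your own timings, and repeat them if you change the dose or TIR1 variant.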